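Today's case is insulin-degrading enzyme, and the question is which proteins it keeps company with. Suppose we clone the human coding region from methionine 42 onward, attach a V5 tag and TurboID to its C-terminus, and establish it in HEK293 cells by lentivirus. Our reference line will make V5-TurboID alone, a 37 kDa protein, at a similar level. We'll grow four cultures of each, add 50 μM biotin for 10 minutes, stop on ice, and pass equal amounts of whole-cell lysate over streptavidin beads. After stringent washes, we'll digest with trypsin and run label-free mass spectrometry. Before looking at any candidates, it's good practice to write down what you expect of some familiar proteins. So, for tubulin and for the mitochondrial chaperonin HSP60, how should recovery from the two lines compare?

Recovery depends mainly on whether a protein shares space with the ligase during the ten-minute pulse. Whole-cell lysis mixes compartments only after labelling has been stopped, so the first question is where each ligase resides.

If the IDE fusion entered mitochondria, it could label matrix HSP60 and create an apparent association simply because the control cannot get there. However, IDE's mitochondrial targeting sequence lies in the extension made from methionine 1. Starting at methionine 42 removes it, and neither V5 nor TurboID supplies another. Substantial import is therefore unlikely for either construct, and reactive biotinyl-AMP does not appreciably cross the inner membrane. HSP60 should contribute only a little signal, from precursor in transit, minor extramitochondrial pools and residual bead binding.

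The ligases also differ in size. Free TurboID, at 37 kDa, can enter the nucleus, whereas the roughly 150 kDa fusion should be largely excluded. If about a third of the control enzyme were nuclear, equal total expression would give the fusion roughly 1.5 times the cytosolic concentration. That could tilt tubulin modestly towards the IDE line, but severalfold enrichment would require most of the control to be sequestered, which is unlikely for a freely diffusing protein.

Tubulin should therefore be readily recovered from both lines as an abundant cytosolic bystander, at similar levels or with a slight excess in the IDE line. HSP60 should be recovered weakly relative to its abundance, and about equally from both. Neither should stand out as an IDE-specific neighbour.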